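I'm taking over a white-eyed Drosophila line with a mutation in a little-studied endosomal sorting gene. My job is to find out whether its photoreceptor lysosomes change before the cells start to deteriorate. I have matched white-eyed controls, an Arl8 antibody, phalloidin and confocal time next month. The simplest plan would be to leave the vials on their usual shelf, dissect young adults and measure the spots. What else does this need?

I need to choose the lighting deliberately. In white-eyed flies with a mild crumbs allele, Arl8 clusters can become larger and brighter than in controls under bright days and dark nights. Darkness erases that difference, and so does constant bright light, which gives controls clusters too. My gene may behave differently, but a negative result from a dim shelf wouldn't settle much.

I can't just copy the bright setting, either. Some mutants degenerate within ten days on cycles of 1,200–2,000 lux, while some show other endolysosomal defects in room light.

So I'll run a five-day pilot with both genotypes on 12 hours of light and 12 of complete darkness. One set gets our usual brightness and another gets 2,100–2,500 lux, measured at the vials. I'll stain Arl8 and actin and score blind, counting flies as replicates.

If neither setting separates the genotypes, I'll check dietary carotenoids and whether control Arl8 lines up near the rhabdomere bases, then try ten days or another marker. If rhabdomeres deteriorate, I'll shorten or dim the exposure. I'll adopt the dimmest setting that separates the genotypes with rhabdomeres intact.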